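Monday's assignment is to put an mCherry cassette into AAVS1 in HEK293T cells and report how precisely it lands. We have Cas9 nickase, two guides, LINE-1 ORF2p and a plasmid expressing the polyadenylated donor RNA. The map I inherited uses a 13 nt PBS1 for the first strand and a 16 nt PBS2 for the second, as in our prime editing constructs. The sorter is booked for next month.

Red cells won't prove precision, and neither will a clean PBS2 junction. ORF2p's affinity for poly(A) and tolerance of mismatches seem to let the first strand initiate on the tail, leaving perhaps half of PBS1 reads with indels.

Length is therefore my first change. Roughly 30 nt on each side should bring PBS1 toward 80% clean with little effect on insertion rate, while 50 nt may depress that rate. Since this may vary by locus, I'll run old and new donors in independent transfections, scoring insertion rate and each junction's indel-free share of quality-passing reads.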